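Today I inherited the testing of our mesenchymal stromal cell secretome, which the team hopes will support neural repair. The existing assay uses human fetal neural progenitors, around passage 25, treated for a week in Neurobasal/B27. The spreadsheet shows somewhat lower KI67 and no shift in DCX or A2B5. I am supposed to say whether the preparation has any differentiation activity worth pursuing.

I need to know that this assay could detect such activity, and lower KI67 does not establish that. With monocyte factors, Neurobasal/B27 can hide differentiation, and heavily passaged cells can stop responding glially. Whether stromal factors behave likewise is something I must test.

I will request progenitors younger than passage 10 and put one secretome lot on them in both KnockOut DMEM/F-12 plus 2% B27 and our current medium. Both get cell-free controls and a proven inducer. I will only call the lot inactive on these markers if the inducer alone works in both.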